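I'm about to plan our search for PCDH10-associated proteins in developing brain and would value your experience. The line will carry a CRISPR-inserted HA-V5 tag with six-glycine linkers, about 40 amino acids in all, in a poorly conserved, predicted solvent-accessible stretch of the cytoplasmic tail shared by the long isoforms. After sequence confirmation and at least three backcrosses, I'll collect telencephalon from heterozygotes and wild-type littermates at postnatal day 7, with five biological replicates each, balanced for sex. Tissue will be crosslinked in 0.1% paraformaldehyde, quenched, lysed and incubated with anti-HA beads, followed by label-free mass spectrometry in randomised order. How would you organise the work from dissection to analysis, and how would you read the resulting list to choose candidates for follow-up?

An internal tag could alter PCDH10 production or stability, so that the pull-down samples an abnormal amount of protein. To undermine the search, it would have to cause substantial loss or mislocalisation. That is unlikely for a short, flexibly linked insert in an exposed, poorly conserved part of the tail, expressed from the native locus alongside a normal allele. A PCDH10 immunoblot against littermates and a comparison of HA staining with the expected distribution are sufficient checks.

Crosslinking could also mask the epitope or reduce extraction. However, 0.1% paraformaldehyde is mild and the HA epitope has no lysine, so serious loss is unlikely. A pilot comparing input, insoluble pellet, unbound material and eluate will confirm recovery.

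Dissect quickly in the cold, mince tissue consistently, and keep fixation and quenching times identical. Process tagged and wild-type littermates together, using equal protein input, one bead lot and identical washes. Reverse crosslinks with heat, digest, and run the samples in randomised order. Confirm strong PCDH10 enrichment in every tagged sample, then test protein enrichment over wild type with false discovery control, accounting for litter or batch. Treat proteins consistently present only in tagged samples separately, so that imputed values do not determine their rank.

The design is sound and can proceed as planned. Read the list as proteins in or near complexes containing the long PCDH10 isoforms in day 7 telencephalon, without assuming direct binding or treating absence as evidence against association. Recovery of WAVE regulatory complex members such as CYFIP and NCKAP1 would be reassuring. Prioritise candidates with strong enrichment, several unique peptides, detection in at least four of five tagged samples and expression in the same cells. Confirm the best by reciprocal pull-down or proximity assay, ideally with untagged PCDH10 in wild-type tissue.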